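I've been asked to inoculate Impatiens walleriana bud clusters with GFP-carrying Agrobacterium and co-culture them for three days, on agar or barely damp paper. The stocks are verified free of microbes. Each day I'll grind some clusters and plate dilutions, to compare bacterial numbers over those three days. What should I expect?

Resident microbes would normally threaten the counts, but these stocks are clean.

The short, conventional schedule catches my eye, since stopping early makes slow responders look incapable. Certain marrow progenitors seem unproductive at one week, although their dendritic cell output peaks after two. Similarly, these clusters need six or seven days to transform well, so mine will probably barely fluoresce.

But that misleads only someone judging transformation. My question concerns bacterial numbers during the first three days, and nothing that happens on day six can change those. I expect lower counts on the paper, which restrains growth. I'll keep the three-day schedule, sample both supports daily, and report colony-forming units per cluster.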